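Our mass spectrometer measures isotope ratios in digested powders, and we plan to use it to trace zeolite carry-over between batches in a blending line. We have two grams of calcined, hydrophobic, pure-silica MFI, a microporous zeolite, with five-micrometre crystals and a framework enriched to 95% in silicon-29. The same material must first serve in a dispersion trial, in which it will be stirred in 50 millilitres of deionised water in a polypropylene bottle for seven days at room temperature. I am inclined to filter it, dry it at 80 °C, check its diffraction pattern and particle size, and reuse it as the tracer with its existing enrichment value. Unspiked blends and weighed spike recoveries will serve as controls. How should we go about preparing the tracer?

For the enrichment to change, the powder has to gain silicon of a different composition or lose one isotope preferentially. Water can open and re-form silicon–oxygen bonds, but that exchanges oxygen, and we are measuring silicon. Two grams of this silica contain about 33 millimoles of silicon. Polypropylene supplies essentially none, and even if the deionised water carried a generous milligram of silica per litre, 50 millilitres would hold less than a micromole. Complete exchange would then lower the enrichment by only about 0.002 percentage points.

Dissolution is similarly limited. Taking the solubility of amorphous silica, roughly 120 milligrams per litre, as a ceiling, we could dissolve six milligrams, or 0.3% of the sample. Hydrophobic, crystalline MFI in near-neutral water at room temperature should lose less. Isotope fractionation during dissolution is of the order of parts per thousand, so acting on such a small fraction it would leave the remaining solid effectively unchanged.

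Retained water could affect the weighing, because drying at 80 °C does not empty the pores of an ordinary aluminous zeolite. This framework, however, has no charge-balancing cations to hydrate, and liquid water needs very high pressure to fill its pores. A week of soaking may create a few more silanol groups, but the associated moisture should be slight, and the weighed spike recoveries would expose a meaningful error in silicon per gram.

That leaves the possibility that stirring chips the crystals or drying cakes them, changing how they lodge in the blending line. Five-micrometre crystals are fairly robust in a dilute suspension, and there is very little dissolved silica to cement them together. The planned particle size and diffraction checks address any such damage directly.

The powder is very likely to come out of the trial fit for use. We should filter it, dry it at 80 °C, run the intended checks and controls, and reuse it as the tracer with its existing 95% enrichment value.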